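When you immunoprecipitate LRRK1 for a kinase assay, the detergent affects how much activity you recover. Overexpressed GFP-LRRK1 from HEK293 cells is less active when prepared in 1% Triton X-100 than in 0.3% CHAPS or 1% digitonin, although all three recover similar amounts of protein. A routine Triton preparation therefore gives a healthy-looking pull-down that underestimates activity.

The cause is not established. Triton might break up an active multimer, but it could also strip away a partner or carry over and inhibit the reaction. Avoiding it in both lysis and washes covers each possibility.

Lyse in 0.3% (w/v) CHAPS or 1% (w/v) digitonin. Both bring activity closer to that of recombinant LRRK1, without necessarily matching it, and CHAPS costs less. Whether Triton also impairs endogenous or stimulated LRRK1, or LRRK1 with other tags or from other cells, is not established. Use CHAPS there anyway, since the switch is cheap and both endogenous and stimulated LRRK1 are active after CHAPS lysis.

One workable procedure for GFP-LRRK1 is to incubate 1 mg of lysate with 10 µL of packed anti-GFP nanobody beads for two hours. Wash in 25 mM HEPES pH 7.5 containing 10 µM GTPγS, twice with 500 mM NaCl and once with 150 mM NaCl, then wash once in kinase buffer. Assay with 1 µM Rab7A, 1 mM ATP and 10 mM magnesium acetate for 30 minutes at 30 °C, then blot for Rab7A phosphorylated at Ser72. Keeping the reaction and blots in their linear range, compare samples as (phospho-Rab7A / total Rab7A) / LRRK1 signal. Include kinase-inactive LRRK1 to define background and recombinant LRRK1 as a benchmark.

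Activity also depends on LRRK1 phosphorylation, so include phosphatase inhibitors at lysis. Treating HEK293 cells with 160 nM phorbol ester (PMA) for 30 minutes before CHAPS lysis raises GFP-LRRK1 activity severalfold, which makes a useful positive control.

Triton remains appropriate for measuring only the amount of LRRK1, or for blotting cellular phospho-Rab7A, where phosphorylation happened before lysis. In HEK293 cells it extracts about twice as much total and phosphorylated Rab7A as CHAPS or digitonin, so do not compare raw signals across detergents.

Whenever you need to measure the activity of immunoprecipitated LRRK1, lyse in 0.3% CHAPS and keep Triton out of the preparation.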